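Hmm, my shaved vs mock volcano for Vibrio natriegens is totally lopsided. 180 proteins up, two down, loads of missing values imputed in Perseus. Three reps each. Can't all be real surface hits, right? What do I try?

Probably not all real. Shaving should skew upward, but my first suspect is lysis, with imputation exaggerating it. Check these in order:

- Look for ribosomal proteins, EF-Tu and GroEL among the 180. If they dominate, cells are leaking. V. natriegens dislikes low salt, so wash and shave in buffer with about 2% NaCl, use exponential cells, and try 5 to 10 minutes of trypsin. Compare plate counts before and after.
- Replot without imputation. Perseus fills gaps with low values, which can manufacture significance when the mock is nearly empty. Test proteins measured in at least two replicates per group, and separately list those found in all three shaved samples and no mocks.
- Check that the mock supernatant was digested too. Otherwise, released proteins stay intact and go unseen. Filter both supernatants and give both fresh trypsin overnight.

Start with the annotation check and replot, since neither needs new samples. Avoid median normalization here, because the two groups should contain different amounts of material.

If leakage persists, switch to sulfo-NHS-SS-biotin labeling on ice in salt-matched, amine-free buffer. Either way, run a whole-cell lysate and prioritize proteins that are overrepresented in the shave relative to it, particularly predicted outer membrane or surface-anchored ones. List soluble secreted proteins such as FlgM separately, since they may appear only with trypsin, even against a digested mock, without being surface proteins.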